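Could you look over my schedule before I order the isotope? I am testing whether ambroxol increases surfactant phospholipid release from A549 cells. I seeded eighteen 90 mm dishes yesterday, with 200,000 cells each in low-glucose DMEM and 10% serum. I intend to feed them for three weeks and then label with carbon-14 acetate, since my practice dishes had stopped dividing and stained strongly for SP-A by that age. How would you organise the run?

Move your harvest forward to day 7, around when secretion per unit protein peaks. On day 5, change to serum-free medium with 0.5 µCi/mL labelled acetate, plus ambroxol or vehicle. After 48 hours, divide total medium lipid counts by cell protein.

Arrested growth and strong SP-A staining do not establish maturity, because both occur in deteriorating cultures that secrete poorly. At three weeks, expect little phosphatidylglycerol synthesis and roughly a third of your cells to be dead or dying despite feeding. The exact peak is uncertain, so try days 4 and 10 with any spare dishes.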